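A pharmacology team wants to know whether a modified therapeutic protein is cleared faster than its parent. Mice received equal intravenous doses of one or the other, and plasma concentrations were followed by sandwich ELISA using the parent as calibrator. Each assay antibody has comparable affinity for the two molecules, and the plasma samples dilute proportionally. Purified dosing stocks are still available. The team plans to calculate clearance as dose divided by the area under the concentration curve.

Equal concentrations of two variants can give severalfold different sandwich readings, possibly because capture alters the detector's epitope, which separate affinities never test.

Write reading = r × true concentration. A constant r preserves dilution linearity but multiplies the area by r. Hence apparent clearance = true clearance / r, and underdetection mimics faster elimination.

Quantify both stocks by A280 and dilute them in blank plasma on one plate. Calculate r = reading against parent / known concentration. If r is constant, multiply apparent clearance by it. Otherwise, reread each variant against its own curve before integrating.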